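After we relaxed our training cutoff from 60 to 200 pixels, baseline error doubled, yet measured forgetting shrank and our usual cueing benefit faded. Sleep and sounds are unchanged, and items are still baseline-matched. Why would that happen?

Most likely, your score now hides forgetting. A 200-pixel cutoff lets people retain slightly wrong locations, which cues presumably preserve. An item 80 pixels off that drifts 40 sideways gains only 9 pixels of error. Baseline matching can't fix that, because distances discard direction.

Score drift too: the distance between each item's baseline and delayed placements, excluding likely baseline guesses. This needs a baseline without feedback. With conditions pooled, check that drift is smaller than delayed error for most people. If so, compare cued and uncued drift, which may recover the benefit. Report both scores, since stable memories can be wrong.

Three other things could contribute:

- People may know only the rough region, leaving little precision to lose.
- More items may be lucky guesses, which offer nothing to reactivate.
- If baseline is the last training attempt, the stricter cutoff selected luckily accurate placements, inflating your old forgetting. A separate test without feedback fixes that.

Plot baseline errors for both versions. A broader main peak suggests offset or coarse memories, while a bigger chance-level tail suggests guessing. If rescoring doesn't help, I'd return to 60 pixels, using fewer items and dropping each after two successes if time is tight.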